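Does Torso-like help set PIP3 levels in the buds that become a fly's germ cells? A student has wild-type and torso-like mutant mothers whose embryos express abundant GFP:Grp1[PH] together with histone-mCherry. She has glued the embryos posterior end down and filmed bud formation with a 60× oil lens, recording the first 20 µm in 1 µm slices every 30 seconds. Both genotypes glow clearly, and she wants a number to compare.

Polar fluorescence adds together free sensor, PIP3-bound sensor and sensor held elsewhere. When Torso signaling disappears, that total can stay high and spread, possibly through binding to other lipids. Regional brightness can therefore conceal a decrease.

To isolate local recruitment, segment each bud and nucleus in three dimensions. Let M be the raw mean of the dilated bud minus the eroded bud, counting pixels above 105% of mean perinuclear cytoplasm. Let C be the raw mean of the eroded bud minus its nucleus. Both scale roughly with expression, so use R = M/C, averaged over each embryo's buds per frame.

R also depends on time. Germ cell-less already removes Torso from normal buds, leaving a small difference that may emerge only around metaphase. Hence align on cycle 10 metaphase, plot the preceding 300 seconds, and compare embryos by Mann–Whitney at a prespecified time. Evidence for metaphase is slim and concerns Torso itself, so confirm it for Torso-like in a separate pilot.

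R remains relative. Vary the threshold, check geometry with a membrane marker, and include gcl mutants as a high control.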